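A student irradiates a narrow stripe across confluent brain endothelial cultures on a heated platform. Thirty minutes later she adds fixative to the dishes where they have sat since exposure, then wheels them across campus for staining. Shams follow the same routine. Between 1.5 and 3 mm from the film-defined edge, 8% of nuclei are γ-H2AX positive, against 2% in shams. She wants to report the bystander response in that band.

The cells were fixed before the trolley ride, and that order decides the analysis.

Question 1. When can transport distort this kind of measurement?

It can do so when living cultures move between irradiation and fixation. Cells appear to relay the signal through messengers concentrated near their surface, and mixing probably dilutes them. Limited evidence suggests that distant damage then falls, which sham subtraction cannot correct. Comparing moved and stationary cultures, each with shams, would measure that loss.

Question 2. Could her journey have had that effect?

No, it could not. Her cultures stayed warm and still throughout the signalling period. Fixation stopped the relay and preserved the γ-H2AX already formed, so later movement had no signalling to interrupt. She needs no extra transport group and no warning about underestimation from handling.

Question 3. What should she report?

She should subtract the sham as usual, giving 8% − 2% = 6 percentage points of excess positive nuclei at 1.5–3 mm after 30 minutes. She should state the uncertainty across independent experiments alongside it.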